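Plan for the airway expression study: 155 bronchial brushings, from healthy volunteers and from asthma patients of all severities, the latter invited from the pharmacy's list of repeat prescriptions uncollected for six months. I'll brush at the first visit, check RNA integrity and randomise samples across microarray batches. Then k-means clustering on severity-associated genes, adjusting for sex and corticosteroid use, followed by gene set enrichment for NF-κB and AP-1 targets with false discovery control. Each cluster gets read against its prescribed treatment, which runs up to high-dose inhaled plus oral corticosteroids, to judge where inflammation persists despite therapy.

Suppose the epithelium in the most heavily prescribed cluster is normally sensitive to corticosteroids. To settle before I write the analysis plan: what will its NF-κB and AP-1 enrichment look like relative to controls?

Corticosteroids reaching a sensitive epithelium activate the glucocorticoid receptor, which represses many NF-κB and AP-1 targets. Under sustained high-dose treatment, these gene sets might therefore be expected to sit near or below healthy control levels. That prediction depends on the drug having been taken.

Here the patients are recruited because their repeat prescriptions have gone uncollected for six months, and they are brushed at the first visit, before treatment is re-established. Some may have leftover inhalers or another supply, but most are probably taking little or none of what is recorded. Transcriptional suppression fades over days to weeks, so earlier treatment will offer little protection. Non-adherence is thus likely to characterise this cohort.

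The error will not cancel in the comparison. Healthy controls have neither asthma nor steroid exposure, whereas the most heavily prescribed patients probably have the worst underlying disease and the largest gap between recorded and actual dose. Adjusting for prescribed corticosteroids cannot recover exposure and may instead remove part of the severity signal. RNA checks, batch randomisation and false discovery control leave this mismatch untouched.

The most heavily prescribed cluster will therefore most likely show positive enrichment of NF-κB and AP-1 targets relative to controls, even though its epithelium is normally steroid-sensitive. The magnitude will depend on the type of inflammation, but the result would reflect largely untreated asthma and could not be read as inflammation persisting despite therapy. The analysis plan should treat these brushings as a probably untreated baseline and assess exposure using dispensing records, blood prednisolone and cortisol where relevant, and steroid-induced transcripts such as FKBP5 and TSC22D3, which should show little induction. Testing persistence requires a second brushing after several weeks of clinically supervised, monitored treatment, or a comparison group with verified adherence. In sensitive epithelium, the enrichment should then fall.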